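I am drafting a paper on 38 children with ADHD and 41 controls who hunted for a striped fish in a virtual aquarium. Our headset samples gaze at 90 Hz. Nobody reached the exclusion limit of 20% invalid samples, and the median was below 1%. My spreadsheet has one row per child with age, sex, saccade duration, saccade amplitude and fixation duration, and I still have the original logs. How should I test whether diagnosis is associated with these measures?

Your spreadsheet needs another column: 100 times each child's invalid samples divided by total samples during the hunt. Your tracker catches roughly five samples per saccade, so tiny dropouts can shorten the movements it records. A low overall median can hide enough imbalance to affect your conclusion.

Compare that column between diagnoses with a rank-sum test, and graph each measure against it. Then, most importantly, publish both models:

`measure ~ diagnosis + age + sex`

`measure ~ diagnosis + age + sex + percent_invalid`

Keep loss as a continuous slope, even if fidgeting from ADHD explains it. A saccade shortened by a dropout misrepresents what the eye did.

Give confidence intervals for both diagnosis effects and the slope, distinguishing a smaller effect from a wider interval. If a handful of children drive the fit, try `log(1 + percent_invalid)`. Neither version helps if the groups' losses do not overlap.

Evidence on the size of this bias is thin, so judge it from your own fits. Describe any difference that disappears as inseparable from tracking quality, remembering that adjustment can also remove real effects tied to symptom severity.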